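**Sizing a conditional knockout colony**

Someone transfecting cells with four premixed plasmids naturally assumes that one glowing reporter vouches for all four. For unknown reasons, many glowing cells express only part of the set. An experiment sized from that reporter ends up short of useful cells.

An anatomist may likewise trust a tracer to label every cortical neuron projecting to lower brain regions. Small injections miss the earliest-born ones, which then get counted in the wrong class. In both cases, the count rests on untested coverage.

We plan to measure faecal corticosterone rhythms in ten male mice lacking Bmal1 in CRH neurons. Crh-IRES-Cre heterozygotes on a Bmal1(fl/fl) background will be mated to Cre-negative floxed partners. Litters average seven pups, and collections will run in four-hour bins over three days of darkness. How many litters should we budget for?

The arithmetic treats carrying a tool as proof that it has acted everywhere. Where it hasn't, the remaining cells can supply normal function. Cre genotyping is our single reporter, and neurons retaining BMAL1 are our untraced cells. Six litters might supply ten apparent knockouts that falsely suggest this clock is unnecessary.

One Cre copy can leave BMAL1 in paraventricular CRH neurons and hormone rhythms intact, presumably through incomplete recombination. Extra DNA doesn't rescue lipid transfection, but a second Cre copy can work here. Because labs disagree, check before scaling up.

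1. Intercross Crh(Cre/+); Bmal1(fl/fl) mice, and genotype both the wild-type and knock-in Crh alleles.
2. Co-stain CRH and BMAL1 in one-copy and two-copy offspring, giving intraventricular colchicine 24 hours before perfusion.
3. If two copies are needed, expect one pup in eight to be a male knockout. Budget about twelve litters, plus spares.
4. Raise Crh(Cre/Cre); Bmal1(+/+) males alongside them to test for knock-in side effects.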